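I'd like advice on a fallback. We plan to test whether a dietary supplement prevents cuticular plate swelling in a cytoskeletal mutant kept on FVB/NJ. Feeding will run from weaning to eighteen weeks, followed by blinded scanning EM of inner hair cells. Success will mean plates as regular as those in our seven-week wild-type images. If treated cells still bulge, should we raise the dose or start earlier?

Consider first what "still bulge" would establish. You would be naming a lesion from its silhouette, and whenever different structures share a silhouette, the one being sought is reported too often. In certain plant viruses, a proper particle is two fused shells, but two unfused shells lying together look much the same. Counting all pairs makes faulty assembly seem normal.

Your confusion would run the other way, with normal cells seeming faulty. Even wild-type FVB/NJ mice that hear well can have enlarged plates with a small knob at around four months. Nobody knows why, and it has been described in just one colony. Still, a fully protected cell could fail your seven-week standard, and you might abandon a useful supplement.

Leave the dosing alone until you have compared treated mutants, untreated mutants and wild types, all at eighteen weeks and the same cochlear position. Record area and knobs separately at a fixed tilt. Surface images may not separate even the last two groups, so keep one ear per mouse for radial transmission EM sections. If the supplement works, treated plates should be continuous and evenly dense like the controls, with fewer that are broken or pushed to the cell's edge than in untreated mutants.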